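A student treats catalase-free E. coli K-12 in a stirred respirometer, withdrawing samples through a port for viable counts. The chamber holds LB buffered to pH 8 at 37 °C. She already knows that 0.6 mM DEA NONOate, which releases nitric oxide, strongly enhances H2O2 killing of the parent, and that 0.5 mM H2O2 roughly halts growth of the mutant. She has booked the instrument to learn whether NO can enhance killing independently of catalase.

Question 1. Which donor concentration deserves her first run, and why?

She should try about 0.06 mM with 0.5 mM H2O2, even if that donor dose was weaker in the parent. Respiration is fully blocked at around 0.03 mM, promoting iron reduction and Fenton damage. Raising the dose to 0.6 mM helps in the parent mainly by inhibiting catalase. In the mutant that gain is unavailable, while NO's protective action persists. Reusing 0.6 mM would probably hide real sensitization.

Question 2. How should she complete the design?

She should cross 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM H2O2, counting exponential cells before and after 45 minutes. Her chamber may retain more NO than a flask, and these starting values rest on one background and medium. She should therefore use the oxygen trace, without peroxide, to locate the smallest dose that halts respiration. The series should include that dose and others up to about five times it.

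Question 3. What would justify a conclusion?

For every pair, she calculates I = log10[S(both) / (S(donor) × S(H2O2))], with S as the surviving fraction. She plots I against donor concentration without forcing a steady trend. A negative dip at low doses that returns toward zero at high doses indicates catalase-independent sensitization offset by protection. Positive values mean net protection, which can occur when high donor accompanies strongly lethal peroxide.

She then tests the pathway in the catalase-free background. Removing flavin reductase (fre) should nearly eliminate the dip. Removing both NADH dehydrogenases (ndh and nuo) should make peroxide alone more lethal and leave both low and high donor doses protective. Only an absence of sensitization throughout her original grid would support saying that no detectable target remains. Either conclusion applies to peroxide levels well above physiological estimates.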